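An immunologist injecting anti-CD4 naturally assumes that it hits the mouse's helper T cells and spares the transplanted tumor. Yet it can slow one myeloma, probably because that tumor carries CD4 too, making protective T cells look dispensable. My note from this reading: a marker is exclusive only among the things someone has checked.

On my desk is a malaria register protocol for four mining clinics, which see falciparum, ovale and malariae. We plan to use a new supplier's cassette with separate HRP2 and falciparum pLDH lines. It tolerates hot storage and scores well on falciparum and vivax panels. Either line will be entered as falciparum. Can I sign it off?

Ovale and malariae stand where the tumor stood, exposed to the antibody but never asked whether they bind it. If they do, our falciparum count rises and ovale patients miss relapse prevention.

I don't know that for this brand. But on Bioline's P.f/P.f/P.v, a lone falciparum pLDH line appears to be what both species usually produce, though reports conflict.

I'll amend the protocol first. Staff will record lines separately, save a pretreatment blood spot, and enter pLDH alone as "malaria positive, species unresolved", with no default to falciparum. Prompt treatment will still cover falciparum. Four-species PCR should then show what that pattern means on our cassette, and whom to recall for ovale.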